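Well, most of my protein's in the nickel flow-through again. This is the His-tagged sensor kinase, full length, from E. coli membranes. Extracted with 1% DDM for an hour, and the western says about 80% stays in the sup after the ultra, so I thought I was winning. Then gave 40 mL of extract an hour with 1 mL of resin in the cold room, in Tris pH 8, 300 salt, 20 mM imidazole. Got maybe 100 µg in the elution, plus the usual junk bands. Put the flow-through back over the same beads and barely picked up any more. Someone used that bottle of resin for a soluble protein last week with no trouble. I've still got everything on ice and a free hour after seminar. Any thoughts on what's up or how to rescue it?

My bet is that the tag is partly shielded by the micelle or protein, so 20 mM imidazole is enough to compete it off. Next come a clipped tag, then EDTA or DTT carried over from lysis. An anti-His signal at full length in the flow-through rules out clipping. Check your used beads too, as white means stripped nickel and brown means reduced.

In your free hour, save a gel sample and dilute the flow-through fourfold in the same buffer with no imidazole, 10% glycerol, 0.03% DDM and protease inhibitors. That lowers both imidazole and detergent. Add 2 mL of fresh resin and rotate overnight in the cold. Tomorrow, wash with 10 to 20 mM imidazole and elute with 300 mM, keeping DDM throughout. If the old beads were discoloured, dialyse first or use an EDTA-tolerant resin.

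Alongside, give two 200 µL samples 30 minutes with fresh beads, one diluted in buffer and one in 8 M urea, and blot the eluates tomorrow. Binding only in urea points to a hidden tag, possibly within soluble aggregates, which can survive the ultra but show up in the void on a sizing column.

If the rescue fails, move the tag to the other end or use His10 with a longer linker. For aggregates, try extracting in LMNG. The junk bands should ease once your protein binds properly.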